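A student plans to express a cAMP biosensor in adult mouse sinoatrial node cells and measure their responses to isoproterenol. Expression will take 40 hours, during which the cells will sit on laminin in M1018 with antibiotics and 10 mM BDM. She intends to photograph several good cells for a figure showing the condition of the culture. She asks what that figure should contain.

Use 20 µM (S)-nitro-blebbistatin, and show whole fields. This drug maintains length and spindle shape, whereas cells in BDM become short and round by 40 hours. If a fraction p of N cells stays elongated, the dish offers pN good photographs, enough for a figure even when p is small. Only p describes the culture, so count randomly chosen fields, report 100 × elongated cells / all cells, and trace midline lengths. Because outcomes vary among laboratories, compare both drugs at plating and at 40 hours. Without cells to spare, go straight to (S)-nitro-blebbistatin.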